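Citrated blood that has rested for half an hour gives a stronger platelet response to the activating peptide TRAP when diluted with calcium-containing saline than with plain saline. Minutes after collection, the order apparently reverses, for unknown reasons. The waiting time helps choose the winner.

Likewise, an antibody pre-incubated on ice can block the human cell-death protein BAK yet seem inactive against the mouse version. It binds that version more slowly, possibly because a loop must move aside, and works after a warm pre-incubation. Both comparisons hinge on a handling detail that looks neutral because everything receives it.

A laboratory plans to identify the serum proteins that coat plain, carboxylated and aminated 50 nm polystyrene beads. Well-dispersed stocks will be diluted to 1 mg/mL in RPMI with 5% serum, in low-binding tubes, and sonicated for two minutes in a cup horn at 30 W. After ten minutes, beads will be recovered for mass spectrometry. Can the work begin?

One handling routine is being applied across dissimilar samples. Where tolerances differ, such a routine can generate the very contrast being measured. Sonication occupies the place of the delay or the ice, and the aminated beads are the disadvantaged sample. They will enter the assay aggregated, so differences in accessible area or recovery might be credited to protein preferences for amines. The resemblance is one of logic only, and gives no reason to expect resting or warming to help.

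Sonication itself aggregates these beads, though nobody has established why, while sparing the other two types. With vortexing alone they begin mostly single, despite retaining almost no zeta potential. Before starting, compare vortexed and sonicated portions of each dilution by dynamic light scattering, including a medium blank. Adopt the mildest treatment that reproducibly gives a polydispersity index of about 0.2 or less, confirm single beads by electron microscopy, and prepare the aminated suspension last.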